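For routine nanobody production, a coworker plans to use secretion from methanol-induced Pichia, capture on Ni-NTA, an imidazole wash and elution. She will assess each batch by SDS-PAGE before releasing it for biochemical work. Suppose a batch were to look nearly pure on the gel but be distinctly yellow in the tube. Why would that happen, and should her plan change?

The color comes from a pigment that accompanies these nanobodies through Ni-NTA and absorbs broadly at about 400 nm. SDS-PAGE compares proteins with one another, so the lane still looks pure. The pigment probably sticks to the nanobody itself, though it could be carried in separate material that purifies alongside it. Whether it harms activity is an open question.

However it travels, lauryldimethylamine N-oxide (LDAO) removes it. Practical experience offers little reason to try substitutes: the color outlasts 1 M NaCl, anion exchange and Triton X-100, and Empigen only lessens it.

She should keep her 20 column volumes of 20 mM imidazole, then add 20 of 1% LDAO and 30 of unsupplemented buffer before eluting at 300 mM imidazole. All solutions use 20 mM Tris, 150 mM NaCl, pH 8.0. Divalent nanobody fusions emerge colorless, with no noticeable loss. For a different kind of construct, she should first check color, recovery and activity on a portion, and detergent-sensitive uses need a measurement of residual LDAO. Wherever a yellow batch must be pigment-free, she should add this wash.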